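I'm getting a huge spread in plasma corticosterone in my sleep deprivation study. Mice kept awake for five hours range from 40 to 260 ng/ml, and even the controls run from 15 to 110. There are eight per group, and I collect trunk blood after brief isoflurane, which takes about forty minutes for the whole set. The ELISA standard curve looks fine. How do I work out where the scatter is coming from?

Plot corticosterone against collection order first, marking each mouse's group and cage. My best bet is the forty-minute collection: corticosterone rises within about three minutes of disturbance, so later mice may be responding to your earlier visits. A climb across the session implicates room disturbance, while a climb within cages implicates removing cagemates. Isoflurane adds to this if exposure varies.

Next time, get blood within two minutes of first touching the cage, working in a separate room and cleaning between animals. Alternate groups and stagger deprivation starts so that everyone gets five hours. Take cagemates simultaneously with a second person, or use one mouse per cage. Standardise the isoflurane, or decapitate without it if you are trained and approved.

If order explains nothing, check whether the high deprived mice needed the most prodding, especially in the last half hour. Logging interventions and using novel objects after several days of habituation helps there. High controls may reflect fighting, mixed sexes or a recent cage change.

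A good standard curve doesn't validate the samples, so rerun a few high and low ones on one plate at two dilutions. Disagreement beyond about 15 to 20% suggests pipetting, matrix effects or incomplete release from binding protein.

Some spread will remain because secretion is pulsatile. Analyse log values with collection order as a covariate, and size the next cohort from that variance.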